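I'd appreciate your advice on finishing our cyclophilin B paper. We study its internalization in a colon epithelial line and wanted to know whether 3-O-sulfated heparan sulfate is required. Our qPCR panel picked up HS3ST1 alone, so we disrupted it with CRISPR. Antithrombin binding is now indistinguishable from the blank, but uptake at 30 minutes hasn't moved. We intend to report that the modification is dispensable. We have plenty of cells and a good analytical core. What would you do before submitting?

The priority is to learn whether you removed the modification. Antithrombin reports on a subset of 3-O-sulfated motifs, and an undetectable transcript does not guarantee an absent product. A knockout can pass both checks yet lose only about a quarter of its measurable 3-O-sulfated material. The evidence is narrow and the source of the remainder is unknown, so test your own line.

1. Harvest about four million cells of each genotype and digest them with protease. Add a carbon-13-labeled recovery standard, purify the heparan sulfate by anion exchange, and desalt it.
2. Spike in carbon-13-labeled oligosaccharides representing several 3-O-sulfated motifs. Digest with heparin lyases I and II, then add the labeled disaccharide standards.
3. Label the products with 2-aminoacridone and have the core quantify disaccharides and tetrasaccharides by LC-MS/MS. Insist on the tetrasaccharides, since many 3-O-sulfated sites resist further cleavage.
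4. Divide each native peak area by its standard's area and multiply by the amount of standard added. Compare every 3-O-sulfated species, and their sum, between genotypes. Verify recovery and look for shifts in N-, 2-O- and 6-O-sulfation.
5. Restrict your claim to what disappeared, noting that structures outside the panel were not measured. This matters most, and you can narrow the claim even if the core cannot help. Write: "Cyclophilin B uptake does not require HS3ST1-dependent, antithrombin-binding heparan sulfate. Other 3-O-sulfated structures were not tested."
6. To pursue the wider question, first see whether heparinase reduces uptake. If it does, compare synthetic oligosaccharides differing by one 3-O-sulfate in binding and uptake competition assays. Any preference applies to that motif and might reflect charge alone. Blocking with antithrombin would miss the same sites as your stain.
7. Should a knockout effect emerge, confirm it by adding back active versus catalytically inactive HS3ST1. Rescue by the active enzyme alone shows that its products contribute, while the leftover uptake could still involve other 3-O-sulfated sites.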